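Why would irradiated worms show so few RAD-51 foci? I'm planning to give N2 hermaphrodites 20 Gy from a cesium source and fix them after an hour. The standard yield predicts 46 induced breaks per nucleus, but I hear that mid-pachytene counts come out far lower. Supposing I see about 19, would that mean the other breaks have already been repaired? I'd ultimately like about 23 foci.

You couldn't conclude that. The shortfall is real in this system: each Gy between 10 and 30 adds around 0.7 foci, about a third of the predicted break yield. With endogenous foci included, 19 would be an ordinary count at 20 Gy.

The reason remains unsettled. Fast repair is one candidate, but radiation may make fewer breaks than assumed, some repair may bypass RAD-51, or staining and imaging may miss foci. A count at one hour cannot separate these, so write "RAD-51 foci per nucleus" and make no claim about how many breaks formed or were repaired.

You can reach your target without knowing the cause. Yields vary from one laboratory to another, so check yours with 0, 10 and 30 Gy groups, fixed at one hour and stained side by side. Score mid-pachytene in roughly six gonads per group. If the slope departs from 0.7, take the dose from your graph. If it agrees, start at (23 − 5) / 0.7, or about 26 Gy.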